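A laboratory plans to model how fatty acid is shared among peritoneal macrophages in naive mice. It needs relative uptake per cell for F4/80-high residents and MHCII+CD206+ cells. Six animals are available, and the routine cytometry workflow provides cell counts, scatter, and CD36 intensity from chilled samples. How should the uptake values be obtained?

The model needs a flux, while the workflow supplies standing quantities. These depend on residence time as well as supply. In fly chromatin, for instance, a histone used to mark rapid exchange also accumulates at some slowly exchanging sites, possibly because it remains there longer.

For CD36, the relevant residence is at the cell surface, and it probably differs between subsets. Scaling uptake to staining would assign the residents too large a share.

Neither CD36 nor size gives even the correct order. The smaller, dimmer MHCII+CD206+ cells take up more, and MHCII-high cells gain surface CD36 within 20 minutes at 37 °C. CPT1A and Cd36/Pparg transcripts predict the direction, but the gap must be measured. Expose a million cells to 5 µM BODIPY C16 in 200 µl RPMI with 0.5 mM BSA for 20 minutes at 37 °C. After two cold washes and subset staining, acquire promptly and enter each mouse's background-corrected BODIPY ratio into the model.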